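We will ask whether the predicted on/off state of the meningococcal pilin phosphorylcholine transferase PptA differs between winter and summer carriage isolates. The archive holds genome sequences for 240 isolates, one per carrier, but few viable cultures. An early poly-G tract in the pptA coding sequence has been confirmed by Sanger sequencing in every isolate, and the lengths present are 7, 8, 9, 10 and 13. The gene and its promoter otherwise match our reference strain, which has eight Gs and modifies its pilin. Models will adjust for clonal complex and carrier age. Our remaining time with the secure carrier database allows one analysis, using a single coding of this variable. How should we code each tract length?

Your reference has eight Gs and modifies its pilin, which anchors the working reading frame. Because the tract lies within the coding sequence, what matters is whether a length differs from eight by a multiple of three. Seven is one short, nine is one over, ten is two over and thirteen is five over. None restores the frame, as eleven or fourteen would. Seven, ten and thirteen share a frame with each other, but it is a shifted one.

An early frameshift should remove most of the enzyme. Slippage during transcription or translation might rescue a little, particularly at thirteen, but I would expect at most a few percent of normal production. That could leave trace modification, yet it gives no good reason to group those isolates with an intact gene. With the remaining sequence and promoter matching the reference, there is also no evident compensating mutation.

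Switching in culture could matter if it were fast enough to replace the carried state. Allowing one change per ten thousand to one per thousand divisions, and about a hundred generations before sequencing, roughly one to ten percent of cells would switch. The founding length should therefore still dominate without strong selection. Mismatch repair defects could accelerate this in some isolates, and a picked colony may represent a minority in the throat, but both should mainly blur a seasonal difference, provided handling was similar throughout the year.

Sequencing errors in homopolymers would ordinarily be my chief worry, but your Sanger confirmation largely settles that. Reviving the few viable cultures would add little to a variable explicitly defined as a prediction.

Code eight as on, and seven, nine, ten and thirteen as off, then run your adjusted analysis once. Before opening the database, check that both categories contain enough isolates to support the clonal complex terms. I am highly confident in this coding as predicted PptA state, which falls short of measured pilin modification.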